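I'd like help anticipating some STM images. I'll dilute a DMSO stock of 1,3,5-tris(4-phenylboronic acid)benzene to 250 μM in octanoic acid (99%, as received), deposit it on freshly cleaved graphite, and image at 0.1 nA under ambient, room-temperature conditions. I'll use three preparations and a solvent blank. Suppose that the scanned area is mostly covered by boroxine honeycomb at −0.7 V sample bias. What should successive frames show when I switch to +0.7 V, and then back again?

I'm starting from a honeycomb held together by boroxine rings, each formed from three boronic acid groups with the loss of three waters. That reaction is reversible at room temperature. A bias of 0.7 V across a gap of roughly a nanometre produces a very strong local field, and reversing it can change how polar groups, water and charged intermediates are arranged at the surface. If negative sample bias favours condensation, I expect positive bias to move the balance towards monomers.

My main question is whether uncontrolled water from the undried acid, the DMSO and the air could cause the changes itself. As a rough illustration, 0.05% water would be about 25 mM, a hundred times the monomer concentration, so there is probably plenty available. But the honeycomb already covers most of the area at −0.7 V in that same liquid, so the water level evidently permits polymerisation. To imitate switching, it would have to rise and fall substantially in step with my bias changes, whereas moisture uptake should be gradual. Water is also the reagent needed for ring opening, so its presence helps reversibility. It may change the rates between preparations, but is unlikely to change the direction.

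I also wonder whether reversing polarity could simply change the image contrast. That would happen immediately and preserve the lattice spacing. A change in packing, with boundaries moving across several frames at constant bias, would be easy to distinguish from it.

At +0.7 V, then, I expect the honeycomb to recede, probably from edges and defects, over seconds to minutes. Mixed frames should give way to a hydrogen-bonded monomer network with different packing. On returning to −0.7 V, honeycomb patches should nucleate and grow until they again cover most of the scanned area, with a period of roughly 1.5 nm, although the domains and defects will probably lie in new positions.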